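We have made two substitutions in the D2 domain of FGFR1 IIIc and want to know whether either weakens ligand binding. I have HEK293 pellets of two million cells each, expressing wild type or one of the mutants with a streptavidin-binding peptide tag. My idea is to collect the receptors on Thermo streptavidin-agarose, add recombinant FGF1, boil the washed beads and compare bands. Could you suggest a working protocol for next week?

Change the ligand to FGF2, despite its greater positive charge. FGF1 can bind strongly to this resin without any receptor. Boiling would release that material into every lane and could hide a real binding defect.

1. Lyse in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and clarify.
2. Capture for one hour at 4°C, then rinse with lysis buffer and PBS.
3. Give each sample, and a matching volume of empty resin, 5 µg FGF2 for one hour at 4°C.
4. Wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS.
5. Elute in Laemmli buffer and probe for FGF2 and FGFR1.
6. Subtract the empty-resin FGF2 signal and divide by captured receptor.

These conditions have had little testing, so first verify that wild-type beads hold much more ligand than empty ones, adjusting resin volume and wash number as needed. If a mutant matches wild type, lower the dose to rule out saturation.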